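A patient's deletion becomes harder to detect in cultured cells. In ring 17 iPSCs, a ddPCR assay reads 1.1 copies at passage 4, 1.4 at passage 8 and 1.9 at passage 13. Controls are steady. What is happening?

Most likely, cells that have lost the ring and duplicated the normal chromosome 17 are taking over. This compensatory uniparental disomy restores two copies and gives a growth advantage. Your readings suggest roughly 10%, 40% and 90% corrected cells.

Run a SNP array and karyotype on early and late passages. Two normal-looking copies of 17 with chromosome-wide homozygosity would confirm it. Add STR profiling against the donor to exclude the main alternative, overgrowth by another line.

To recover the deletion, thaw passage 4 or earlier, subclone, and bank ring-positive clones. Keep passaging short and repeat the ddPCR for each experiment, because correction can recur. Also array each subclone at the passage you study, since rings can lose or gain segments that banding and a single ddPCR assay miss. Keep a corrected clone too, as it makes a useful near-isogenic control.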